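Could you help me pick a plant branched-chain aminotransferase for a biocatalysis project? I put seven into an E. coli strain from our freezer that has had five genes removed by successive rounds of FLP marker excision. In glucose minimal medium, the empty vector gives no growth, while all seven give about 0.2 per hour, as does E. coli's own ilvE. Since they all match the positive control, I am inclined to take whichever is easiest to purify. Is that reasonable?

First find out whether your positive control is itself slow. Repeated marker excision can rearrange a chromosome, and a background defect could hold every adequate enzyme to the same rate, even if their activities differ many times over.

Grow the original wild-type parent beside the ilvE and empty-vector strains in your assay medium. Take each rate from the exponential slope of ln(OD) against time, then divide the ilvE rate by the parent's. There is no strict cutoff, because plasmid burden and expression also matter, but a ratio near a third would make your seven-way tie very suspicious.

In that case, remake only the necessary deletions in a healthy parent with Cas9, supplying the required amino acids throughout, and cure the editing plasmids. If editing is routine for you, start now. Repeat the controls and, once recovery is good, retest all seven, since their present order may be noise. Assay extracts if they still tie, and check products before choosing. Keep the old strain only if it proves to recover well.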